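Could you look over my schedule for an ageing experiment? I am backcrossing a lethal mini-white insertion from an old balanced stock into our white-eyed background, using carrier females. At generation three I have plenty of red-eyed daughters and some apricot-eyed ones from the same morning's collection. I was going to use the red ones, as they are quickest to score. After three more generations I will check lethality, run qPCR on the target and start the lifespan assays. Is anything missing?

Those apricot females are the same age as their red sisters, which suggests that two insertions are separating. The balancer would have held them together until now. Your allele could be the pale one, so save both kinds today.

Set up single females of each shade with recipient males. Once they have bred, test them by PCR with one primer in the element and one in the flanking gene. Include an internal transposon reaction and a genomic control, and run both parental strains alongside. An internal band without the junction identifies an insertion elsewhere.

Continue the junction-positive lines until carriers give only one pigmented shade, since some may still hold both insertions, then genotype again. Your lethality check cannot replace this, because both insertions might be lethal.

Compare expression and lifespan with white-eyed siblings, keeping the other insertion as an extra control. Replicate enough to detect a transcript drop of about a quarter, or 0.4 cycles. A wrong line can even show increased expression.

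Evidence here is thin, so let PCR decide which shade is right, and measure copy number to exclude hidden extras.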